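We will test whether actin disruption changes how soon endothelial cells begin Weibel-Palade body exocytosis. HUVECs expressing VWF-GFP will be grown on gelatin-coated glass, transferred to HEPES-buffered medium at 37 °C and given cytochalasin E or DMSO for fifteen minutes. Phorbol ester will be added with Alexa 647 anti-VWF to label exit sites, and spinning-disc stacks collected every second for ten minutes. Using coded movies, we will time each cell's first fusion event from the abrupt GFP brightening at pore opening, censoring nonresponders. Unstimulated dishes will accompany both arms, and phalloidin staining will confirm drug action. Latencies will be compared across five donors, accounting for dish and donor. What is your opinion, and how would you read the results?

The central issue is whether cytochalasin could change the visibility of fusion without changing its timing. Actin helps expel VWF from fused granules, so a readout based on external VWF could mistake slow expulsion for late fusion. Here the timing comes from GFP brightening as the acidic granule is neutralised. Protons escape through even a small pore, so this signal should be largely independent of expulsion.

The antibody could cross-link emerging VWF and retain it at exit sites, but it reaches that cargo only after the pore opens. It is therefore unlikely to shift the first event. Cytochalasin E lacks the marked inhibition of glucose transport seen with cytochalasin B, and it is not a weak base expected to neutralise granules and erase the flash. DMSO is matched between arms.

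Cell retraction could move granules through the focal plane and mimic brightening. Stacks, the abruptness of the signal and subsequent antibody labelling should distinguish such movement from fusion. Illuminated HEPES-containing medium can generate peroxide, which may provoke secretion, but the exposure is short and unstimulated dishes in both arms would reveal release caused by light or drug alone. They would also reveal ongoing secretion that might deplete granules before stimulation. Phorbol ester itself remodels actin, which is part of the response under study. It typically acts over minutes, so one-second sampling is ample, and censoring accommodates cells that have not responded by ten minutes.

No concern seems strong enough to require a change, and the experiment should go ahead as planned, with reasonably high confidence. Compare the cumulative fraction of cells that have fused over time, alongside the unstimulated curves. Earlier onset with quiet controls would suggest that actin restrains fusion, while later onset would suggest a supporting role. Similar curves despite confirmed disruption would argue against a large effect. Any conclusion applies to the onset of phorbol-evoked fusion, rather than total VWF release or calcium-driven secretion.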